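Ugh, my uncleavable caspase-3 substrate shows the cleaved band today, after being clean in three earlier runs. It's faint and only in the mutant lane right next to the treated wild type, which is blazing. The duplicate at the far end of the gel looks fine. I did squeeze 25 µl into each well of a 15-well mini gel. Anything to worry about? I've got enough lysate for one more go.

That's almost certainly spillover from the wild-type lane, and I wouldn't worry about the mutant. Many 15-well mini gels hold only about 15 µl comfortably, and a trace of a blazing sample is enough to give a faint band next door. Real cleavage should also have appeared in the far duplicate, assuming it had the same treatment, and in your three earlier runs.

If you just need the answer, you have it and can save the lysate. If you need a clean blot for a figure, I'd use the last go like this:

- Load 10 to 12 µl per well, or use a 10-well gel rated for your volume. More concentrated sample buffer helps if the lysate is dilute.
- Leave a lane between treated wild type and mutant, filled with the same volume of 1x sample buffer so that everything runs straight.
- Rinse the wells, then load slowly with a fresh gel-loading tip for each sample. Put the treated wild type in last and start the run promptly.
- Keep protein amounts equal. If the wild type saturates, take short and long exposures, since the long one is your best evidence that the mutant is clean.

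Before using up the sample, have another look at today's image. A band that's strongest on the side facing the wild type points to leakage or signal spreading from that lane, although overflow into the well can give an even band too.

In the unlikely event that the band survives a spacer lane, the tube may have picked up some wild type, so you'd need fresh treated and untreated lysates. Only a reproducible, treatment-dependent band would make me consider residual cleavage, particularly if your mutation is Asp to Glu, which caspase-3 can still cut slowly. Asp to Ala is the fix for that. On present evidence, one of your earlier clean blots may already be all you need.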